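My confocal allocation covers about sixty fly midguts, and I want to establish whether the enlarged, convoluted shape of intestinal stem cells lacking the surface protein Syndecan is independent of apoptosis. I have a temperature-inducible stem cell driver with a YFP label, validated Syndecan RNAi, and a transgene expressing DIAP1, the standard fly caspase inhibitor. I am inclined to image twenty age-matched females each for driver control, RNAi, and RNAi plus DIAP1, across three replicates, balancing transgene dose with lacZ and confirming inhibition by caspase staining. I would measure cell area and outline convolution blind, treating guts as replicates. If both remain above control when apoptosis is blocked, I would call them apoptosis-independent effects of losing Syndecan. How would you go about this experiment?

The conclusion rests on RNAi plus DIAP1 cells remaining abnormal, so I need to ask what else could make them look that way. Could a second transgene dilute the driver and weaken the knockdown? The lacZ balancing covers that. Could apoptosis continue despite DIAP1? Caspase staining checks this reasonably well, and blind scoring with guts as replicates deals with biased outlines and inflated sample sizes.

But does DIAP1 leave an otherwise normal cell unchanged? Throughout induction, stem cells keep dividing and their daughters begin to differentiate. Some of those enteroblasts would normally be culled by caspases, which also have nonlethal roles in keeping progenitors quiescent. With caspases inhibited, daughters may persist and grow while still carrying inherited YFP. DIAP1 also influences Rac-dependent actin behaviour and cell motility independently of death. It could therefore produce larger, more irregular labelled cells with Syndecan fully present.

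Would the three groups expose that? Suppose the RNAi phenotype really does depend on apoptosis, and DIAP1 removes it while causing enlargement of its own. The combined group would still exceed the driver control, caspase staining would look reassuring, and I would wrongly credit Syndecan loss. I need to know what the knockdown adds when DIAP1 is present on both sides of the comparison.

Can sixty guts stretch that far? Going from twenty to fifteen per group raises standard errors by the square root of twenty over fifteen, or about 15 percent. That seems a small cost for a visible phenotype.

I would image four groups of fifteen, with five guts per group in each replicate: driver control, RNAi, DIAP1 alone, and RNAi plus DIAP1, keeping your dose balancing and blinding. I cannot be sure DIAP1 will alter shape, but I am confident the original design could not exclude it. I would call enlargement and convolution apoptosis-independent only where RNAi plus DIAP1 exceeds DIAP1 alone. If those two groups are equally abnormal, the question remains open.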